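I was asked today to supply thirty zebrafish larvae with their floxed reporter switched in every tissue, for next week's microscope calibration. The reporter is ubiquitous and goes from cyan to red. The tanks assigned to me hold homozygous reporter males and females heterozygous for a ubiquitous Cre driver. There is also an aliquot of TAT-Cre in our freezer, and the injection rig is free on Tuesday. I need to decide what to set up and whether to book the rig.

I will simply cross the fish and leave the rig unbooked. Dose would be my worry if injected protein were the only source of Cre. It is never replenished, so I would need about 1 ng per zygote, and 100 pg would do nothing visible. Here, though, the mothers carry a ubiquitous driver and supply Cre to their eggs. Even offspring that do not inherit the driver should convert fully. I will collect a good clutch and, at four days, pick thirty larvae with even red and no cyan.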